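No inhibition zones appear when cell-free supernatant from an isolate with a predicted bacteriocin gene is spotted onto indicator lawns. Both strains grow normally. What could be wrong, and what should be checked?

Most likely the supernatant contains too little bacteriocin, because it is either not induced or not released. Work through these in order.

1. Production may need a trigger. For a Gram-negative isolate, add about 0.5 µg/ml mitomycin C in early log phase and harvest after four to six hours. For a Gram-positive, sample from late log into stationary phase and try growth on agar.
2. Activity may remain with the cells, particularly if there is no lysis gene or exporter. Test a filtered, sonicated pellet.
3. The indicator may be insensitive, since most bacteriocins have narrow ranges. Try ten or more close relatives.
4. Activity may be dilute or lost in handling. Use fresh samples, low-binding filters and thin lawns, and concentrate tenfold.
5. The prediction may be wrong. Check for truncations and missing processing genes.

The quickest informative experiment is to spot supernatant and lysate, from induced and uninduced cultures, on several indicators. Include a known producer and a medium blank containing mitomycin C, which can itself inhibit lawns. Activity only in lysate points to release, and activity only after induction points to regulation. Loss of a zone after proteinase K treatment supports a protein inhibitor.

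If everything stays negative, express the gene in E. coli with its immunity partner and any processing genes, and test that lysate.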